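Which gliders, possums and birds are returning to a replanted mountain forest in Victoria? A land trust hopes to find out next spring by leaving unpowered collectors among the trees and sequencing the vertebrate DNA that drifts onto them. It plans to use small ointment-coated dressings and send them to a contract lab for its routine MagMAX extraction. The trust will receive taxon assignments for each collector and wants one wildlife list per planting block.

What stands out is that the collector and the extraction kit were chosen independently. A taxon reaches the list only if its DNA is caught, released into a usable extract and amplified. Expected richness is the sum, over all taxa, of the chance of clearing every stage at least once, so good capture cannot make up for failed recovery.

The guidance on pairings comes from two-day winter sampling in a Queensland urban wetland. There, MagMAX can leave both cotton and paraffin gauze with no identified wild species. Paraffin does best with Zymo Quick-DNA, and cotton with Zymo does little better. Dry cotton with DNeasy Blood & Tissue, however, gives about twice paraffin's best tally. The cotton is also larger and mounted differently, so extra capture is as much a candidate explanation as interference from the coating. A spring forest may behave similarly, but that needs checking.

The procedure follows by improving the odds at each stage.

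1. For capture, suspend sterile 7.5 × 7.5 cm cotton gauze on steel rings for two days. Aim above twelve per block, as every collector offers another chance at a scarce animal and richness is likely to be rising still at twelve.
2. For recovery, have the lab process each complete gauze with Blood & Tissue. Ask for an hour's lysis and two elutions of 50 µL, the first after a five-minute incubation.
3. For amplification, request separate V12S-U and Mamm02 reactions, the latter with a human blocker. Relying on one risks about a third of the combined taxa.
4. Use 40 cycles and pool three replicate reactions. Like the extraction timings, these settings are practical, with no proof that they are superior.
5. Sequence and combine detections within each block, accepting that some residents will be missed.
6. Before the main survey, run this beside paraffin with Zymo in one block and compare the wild taxa.

Write cotton and Blood & Tissue into the contract, and change that only if the pilot favours the alternative.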